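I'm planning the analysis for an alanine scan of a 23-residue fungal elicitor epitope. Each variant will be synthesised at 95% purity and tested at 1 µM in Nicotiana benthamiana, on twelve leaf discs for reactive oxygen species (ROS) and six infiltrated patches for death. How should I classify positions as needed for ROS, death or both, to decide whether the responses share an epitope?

Your classification assumes that one stand-in for the protein reports equally well on two responses. Yet an excised segment can keep one activity and lose another, so a difference created by the reagent can pass for a difference in biology.

Your stand-in is the free peptide, and death is the doubtful readout. In the one family for which there is evidence, peptides can elicit ROS without visible killing, whereas the same segments kill when fused to His-tagged maltose-binding protein (MBP). Stability and conformation are possible reasons, both untested. You might obtain an empty death column and wrongly infer a second epitope.

Fill the ROS column from peptides and the death column from uncleaved His-MBP fusions. First compare the unchanged segment in both formats, with identical boundaries. Dose all fusions equally and well above the full-length half-maximal concentration; 1 µM suits a value near 20 nM. Score against MBP and the full-length fusion on each leaf in three independent experiments. Largely shared essential residues would support one epitope. Then check that the inactivating substitutions abolish both responses in the full-length protein.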